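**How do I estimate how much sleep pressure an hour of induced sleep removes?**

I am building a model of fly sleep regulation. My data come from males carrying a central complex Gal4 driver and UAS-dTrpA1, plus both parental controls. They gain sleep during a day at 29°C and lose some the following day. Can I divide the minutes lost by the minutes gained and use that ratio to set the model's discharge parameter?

**Best answer:** Your ratio assumes that the gained sleep causes the loss. Many brain drivers also label the ventral nerve cord, and the two phases can depend on different cells. You could be dividing a cord effect by a brain effect, which parental controls would never reveal. Check this before fitting.

1. Cross the driver to UAS-dTrpA1 and to a stock carrying both UAS-dTrpA1 and tsh-Gal80, which represses Gal4 in the cord. Include driver-only and effector-only controls, with and without Gal80.
2. Image a GFP reporter in brain and cord, with and without Gal80, at identical settings. Cord signal must disappear while your target stays labelled. This approach is unsuitable if the target itself expresses tsh.
3. Run all genotypes together through baseline at 22°C, 24 hours at 29°C and at least one full recovery day. Keep using males and your original lighting.
4. For activation and recovery separately, calculate effect = (experimental sleep − its baseline) − (control sleep − its baseline).
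5. Test directly whether Gal80 changes each effect. Merely losing significance does not show a change.

If induction persists but the drop vanishes, the drop requires tsh-expressing cells, probably in the cord, and your ratio should not become a discharge parameter. Check that induced sleep is comparable, since weaker induction could also shrink a true rebound.

If both persist, fit the Gal80 data and state homeostasis as an assumption. If both vanish, neither can be assigned to your brain target alone.

Surviving Gal80 does not identify a brain region. For that, activate other drivers that share the off-target expression but lack your target. Avoid substituting Cha-Gal80, which can remove both phases without separating them. You also need video and arousal tests to establish that the inactivity is sleep.

The evidence for this dissociation is limited to one driver, and real rebounds do occur, so treat it as a hypothesis for these crosses to test.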